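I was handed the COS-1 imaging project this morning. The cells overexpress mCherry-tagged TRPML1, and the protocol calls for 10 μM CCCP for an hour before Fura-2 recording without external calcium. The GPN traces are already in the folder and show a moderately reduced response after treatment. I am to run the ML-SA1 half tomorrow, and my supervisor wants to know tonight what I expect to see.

A full hour of CCCP means sustained ROS acting on TRPML1, so the reduced store may reflect channels that keep opening. I therefore shouldn't scale my prediction down with GPN. Release depends on open probability multiplied by driving force, and the first can rise enough to outweigh the second's fall, even with overexpression. I'll predict a bigger ML-SA1 peak, of unknown size.

Tomorrow I'll use nonsaturating agonist, repeat GPN on sister coverslips, and normalize each baseline-subtracted peak to vehicle. If GPN drops while ML-SA1 climbs, I'll suspect tonic activity and request lysosomal patch recordings.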